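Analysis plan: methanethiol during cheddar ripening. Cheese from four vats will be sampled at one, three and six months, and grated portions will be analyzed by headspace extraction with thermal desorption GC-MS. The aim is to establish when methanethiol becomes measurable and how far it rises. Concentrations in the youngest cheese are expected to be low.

The default sampler will be one thin-film SPME device together with one glass-jacketed PDMS stir bar. In spiked mango purée, this pairing measures methanethiol to approximately 5 µg/kg, whereas steel-cored HiSorb probes can fail to register hundreds of µg/kg. A similar failure in cheese would make the compound seem to appear late or never.

Because cheese is a different food and findings are not consistent between laboratories, recovery will be checked first. The pairing and a probe will each be run in triplicate on unfortified cheese and on cheese fortified solely with methanethiol at 10 and 100 µg/kg. The probe will qualify if it recovers the thiol with no additional polysulfides. Failure of both will prompt a review of the standard, matrix, film coating, trap and desorption settings.

All extractions, including that check, will last 150 minutes at 40 °C. Samplers will hang above 3 g of cheese plus internal standard in sealed 20 mL vials. Films and bars will be conditioned in nitrogen at 230 °C, for one hour initially and three hours before reuse.

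Each film and bar will share a desorption tube, operated splitless at 50 mL/min. The program will be 30 °C for 1.5 minutes, then 100 °C/min to a five-minute hold at 240 °C. A Tenax TA trap at −10 °C will then be heated to 240 °C for five minutes for splitless transfer to a 60 m wax column.

Standards in cheese will span 5 to 100 µg/kg. With S as the calibration slope and σ as the standard deviation of the lowest standard's response, detection and quantitation limits will be estimated as 3σ/S and 10σ/S. Values below 5 µg/kg will require verification by spiking.

One sampler type will serve throughout, and a ripening stage will be recorded as a non-detect only after cheese of that age shows spike recovery.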